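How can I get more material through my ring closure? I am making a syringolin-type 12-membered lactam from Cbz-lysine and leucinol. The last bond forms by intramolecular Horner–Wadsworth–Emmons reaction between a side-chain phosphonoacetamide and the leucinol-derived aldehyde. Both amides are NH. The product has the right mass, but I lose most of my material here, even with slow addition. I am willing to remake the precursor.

Remake it with a temporary 2,4-dimethoxybenzyl (Dmb) group on the lysine ε-nitrogen. The central amide looks like the natural place to fold the chain, but Dmb there can stop closure entirely, probably by shielding the neighboring aldehyde. That explanation is inferred, and direct evidence on placement is narrow.

1. Stir Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol overnight at 40 °C. Collect the solid.
2. Acylate that same nitrogen with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane.
3. Couple unprotected leucinol using PyAOP and DIPEA.
4. Oxidize with Dess–Martin periodinane (1.2 equivalents) in dichloromethane for 90 minutes, then wash with thiosulfate and bicarbonate.
5. Add the crude aldehyde over two hours to Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, finishing near 5 mM. Stir overnight at room temperature.

Run a little of your old precursor alongside to judge the gain. Confirm the monomer mass and a vinyl coupling near 15 Hz, then remove Dmb and Cbz together in 9:1 TFA/thioanisole at 50 °C for four hours.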